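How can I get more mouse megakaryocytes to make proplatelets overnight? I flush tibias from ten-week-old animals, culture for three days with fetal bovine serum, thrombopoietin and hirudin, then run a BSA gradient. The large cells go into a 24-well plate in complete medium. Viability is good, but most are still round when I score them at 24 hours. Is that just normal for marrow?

Try dropping the serum at plating. Keep it for maturation, but straight after the gradient, rinse gently and resuspend in warm DMEM without serum. Proplatelets emerge almost entirely during G1, where starvation apparently parks mature cells, so going back into complete medium lowers your yield. You can even skip hirudin at this point, despite marrow's usual need for it.

Labs have had mixed results, so compare both media on three or more separate preps, keeping thrombopoietin equal. At 24 hours, check viability and whether the actual number of proplatelet-bearing cells rose.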